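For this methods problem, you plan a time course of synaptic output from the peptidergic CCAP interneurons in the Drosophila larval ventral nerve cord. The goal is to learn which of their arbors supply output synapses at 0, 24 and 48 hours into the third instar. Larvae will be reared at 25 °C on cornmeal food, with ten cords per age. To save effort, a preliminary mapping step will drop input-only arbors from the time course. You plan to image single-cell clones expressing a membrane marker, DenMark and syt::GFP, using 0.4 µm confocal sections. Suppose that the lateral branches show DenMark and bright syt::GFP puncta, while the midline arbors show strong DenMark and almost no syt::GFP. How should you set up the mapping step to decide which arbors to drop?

The tempting decision is to keep the lateral branches as mixed arbors and drop the midline arbors as input-only. Because a dropped arbor is never examined again, a mistaken exclusion would leave a convincing time course with no sign of the error.

Several concerns are easily settled. Single-cell clones remove confusion between neighboring labeled neurons, and the membrane marker shows whether fine branches were captured. Sections of 0.4 µm are adequate for detecting puncta. Bright lateral signal rules out failed reporter expression. Strong DenMark, however, cannot exclude output, since fly dendrites can carry presynaptic sites.

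The decision therefore rests on syt::GFP tracking output synapses in these particular cells, which has not been established. It reports vesicle membrane rather than active zones. In a peptidergic neuron, bright puncta could represent stores of dense-core vesicles, while synapses with small vesicle pools could be nearly invisible. The midline arbors might thus supply real synapses, and the lateral branches might largely store peptide or release it nonsynaptically. More cords or longer exposures would not resolve that ambiguity, whereas an active-zone marker addresses it directly.

Age also matters, because an arbor without outputs at 0 hours could acquire them by 48 hours, or lose early ones. Mapping at one age would assume part of the result being sought.

The mapping should therefore use the membrane marker with fluorescent Brp-short in place of syt::GFP, scoring discrete puncta within the three-dimensional outline of each arbor. An arbor should be dropped only if it consistently lacks Brp puncta above background. Two precautions make that absence meaningful: include a few clones at each of the three ages, and confirm that the same settings detect puncta at known presynaptic terminals. Until then, both arbors stay in, and these clones can count toward the ten cords per age.

The lateral branches will probably show output sites. Whether the midline arbors do is uncertain, but it is plausible enough that dropping them on the present evidence would be unsound.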